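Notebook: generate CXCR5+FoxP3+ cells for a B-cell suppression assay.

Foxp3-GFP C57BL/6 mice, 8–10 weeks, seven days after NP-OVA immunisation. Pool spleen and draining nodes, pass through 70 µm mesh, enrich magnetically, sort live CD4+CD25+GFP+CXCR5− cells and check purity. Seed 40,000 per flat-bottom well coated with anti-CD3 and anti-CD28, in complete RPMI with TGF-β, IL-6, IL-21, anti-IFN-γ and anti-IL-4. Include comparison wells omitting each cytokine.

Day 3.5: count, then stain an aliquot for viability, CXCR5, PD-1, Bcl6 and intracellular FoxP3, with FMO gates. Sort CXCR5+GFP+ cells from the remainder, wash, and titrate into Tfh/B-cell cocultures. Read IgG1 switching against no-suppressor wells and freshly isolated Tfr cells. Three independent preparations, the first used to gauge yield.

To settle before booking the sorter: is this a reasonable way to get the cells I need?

The starting population suits the goal, because follicular regulatory T cells arise largely from existing FoxP3-positive cells. Sorting CD25-positive, GFP-positive, CXCR5-negative cells and checking purity makes it unlikely that the product will simply be carried-over Tfr cells or contaminating helpers.

The absence of IL-2 is a reasonable worry, since purified Tregs make little of their own and depend on it for survival. However, IL-2 signalling through STAT5 opposes Bcl6 and the follicular programme, so adding it could increase cell numbers at the expense of the desired phenotype. The culture is short, CD28 costimulation provides some support, and the first preparation will reveal whether enough cells survive.

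IL-6 and IL-21 can destabilise FoxP3, and IL-6 with TGF-β also favours Th17 features. Against that, these are committed Tregs rather than naive cells, TGF-β helps maintain FoxP3, and the second sort selects cells that remain GFP-positive. Intracellular staining checks the reporter against the protein itself. Whether TGF-β helps or hinders CXCR5 induction depends on culture conditions, and the omission wells test that directly.

Activation alone can raise PD-1 and some CXCR5, so these markers would not establish full Tfr identity. The stated need, though, is for CXCR5-positive, FoxP3-positive cells to test in a suppression assay, and Bcl6 staining and freshly isolated Tfr cells provide suitable benchmarks. Fixation will not compromise the sort because only an aliquot is stained intracellularly. Washing limits transfer of cytokines and anti-IL-4, which could otherwise alter IgG1 switching, and titration will show whether suppression follows cell dose.

This is a reasonable route, and the sorter can be booked with the plan unchanged. Confidence is fairly high that the design will show whether the right cells have formed and whether they suppress, but only moderate that the yield will cover a full titration. Low recovery is the main remaining risk, and using the first preparation to gauge it already addresses that before the later experiments depend on it.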